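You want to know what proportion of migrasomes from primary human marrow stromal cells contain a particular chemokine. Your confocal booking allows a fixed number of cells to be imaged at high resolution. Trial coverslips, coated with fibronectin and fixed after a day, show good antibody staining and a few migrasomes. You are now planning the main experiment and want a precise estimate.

**What should you settle first?** Settle the coating, because migrasomes per cell limits how many you can score.

**Why might fibronectin fall short?** It favours crawling, but these cells also make migrasomes by retracting their edges while stationary. Poly-L-lysine tends to yield more, probably by holding fibres firmly.

**What should you do?** Coat with poly-L-lysine at 5 µg/cm² and fix at 24 hours. Evidence is limited, so include fibronectin at the same density, compare median counts, and check that the chemokine-positive proportion agrees before generalising across surfaces.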